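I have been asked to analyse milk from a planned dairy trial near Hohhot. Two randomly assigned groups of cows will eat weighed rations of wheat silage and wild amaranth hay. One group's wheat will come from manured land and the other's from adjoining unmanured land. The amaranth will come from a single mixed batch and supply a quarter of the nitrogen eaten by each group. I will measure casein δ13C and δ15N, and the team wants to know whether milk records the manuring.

The amaranth catches my eye, because it is a wild annual C4 herb. In semi-arid northern China, such herbs average around 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, and amaranth is at the high end. If one group ate more of it, both isotope values could rise and imitate manured fodder. Since results differ between labs, I would then check the local offset, D, and subtract D times the difference in C4 nitrogen share.

These cows, however, will get the same share of their nitrogen from the same batch. The term is D × (0.25 − 0.25), which is zero whatever the size or sign of D. I need neither a plant survey nor a correction.

I'll allow several weeks for the milk to adjust to the rations, then collect it on the same days from both groups. I'll prepare the casein identically and average the repeat samples for each cow. Then I'll compare the group means with a confidence interval, and read a clear δ15N increase as the signal of manured wheat.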